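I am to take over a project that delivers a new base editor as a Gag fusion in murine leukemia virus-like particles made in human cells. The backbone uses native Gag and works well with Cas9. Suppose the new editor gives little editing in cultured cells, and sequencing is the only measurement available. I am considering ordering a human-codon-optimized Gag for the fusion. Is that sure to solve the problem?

No, it isn't. Native Gag coding can restrict the supply of a fused editor, and if I ignore that, I could spend months modifying a deaminase that was merely scarce. But the benefit of recoding is established for MMLVgag-3xNES-AncBE4max from Gesicle 293T cells. There it gives about double the editor content and up to severalfold more editing in culture. My cargo is different, so I have a reasonable thing to try and no guarantee.

Sequencing alone cannot tell scarce protein from poor activity, and the Cas9 result doesn't tell me how much of this editor gets delivered. I will therefore prepare both kinds of particle together and blot for editor and p30.

Should p30 be low, I will sort out production first.

Should editor per p30 be low, recoding is my first move. I will change only the fusion's Gag, retain the same Gag-Pol helper, and carry the native fusion along as a control. I want independent preparations of each, several target sites, and doses that don't saturate editing. With a FLAG tag on the cargo, I can quantify editor by ELISA alongside p30. More editor in the tube could mean better loading or more editor-bearing particles, so I will match by p30 if I need to tell better particles from more of them.

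Should content look similar, I will try the editor and guide by plasmid or mRNA. If they work that way, I need to consider release from Gag, guide loading, and whether the editor needs a higher dose or longer exposure. If they fail although the protein is expressed, I will turn to the guide, deaminase or repair. Synonymous changes in Gag cannot correct a wrong editing window or sequence preference.

I will run the blot first and order the recoded fragment if editor per p30 comes out low.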